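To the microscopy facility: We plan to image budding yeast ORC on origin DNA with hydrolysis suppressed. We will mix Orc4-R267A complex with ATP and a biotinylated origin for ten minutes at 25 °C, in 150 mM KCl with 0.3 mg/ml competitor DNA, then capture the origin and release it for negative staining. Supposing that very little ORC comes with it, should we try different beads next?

Reply: Before changing beads, consider that you are altering a protein to stop one activity while counting on another to survive. Activities often share structural parts, so one change can take out both. Immunologists meet this when they deplete Sec22b to cut a delivery route within dendritic cells. A class of endosomes can nearly vanish too, possibly through misrouting, while the usual markers look fine.

Your intended casualty is hydrolysis, and the bystander is origin binding. A poor yield could send you through several batches of beads, or persuade you that ORC must hydrolyse ATP to hold DNA.

R267A is known to have a binding defect. Its footprint looks normal in mild buffer, but in gel shifts at your salt and competitor levels, it gets none of the roughly sevenfold boost that ATP gives wild type. Next, try wild-type ORC with ATPγS, which binds about as well as it does with ATP. Run a gel shift of both mixtures before capture, which should show whether the shortage precedes the beads. Since ATPγS is slowly hydrolysed, check turnover if the samples wait long for staining.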